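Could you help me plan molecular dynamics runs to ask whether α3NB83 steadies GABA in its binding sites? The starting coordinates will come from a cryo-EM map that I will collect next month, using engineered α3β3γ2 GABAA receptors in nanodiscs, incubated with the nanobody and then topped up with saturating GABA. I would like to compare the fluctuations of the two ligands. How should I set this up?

Change the sample before planning any runs. With α3NB83 added ahead of GABA, one site appears closed yet shows no agonist, so one of your simulated ligands would start from an unsupported pose. Simulating that site as empty is also an assumption, since poorly resolved GABA could be there.

Expose the receptor to 200 µM GABA first, then supply 5 to 7 µM nanobody, which gives density at both sites. Verify each at a shared contour level, and carry into the simulations only those ligands that your map supports.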